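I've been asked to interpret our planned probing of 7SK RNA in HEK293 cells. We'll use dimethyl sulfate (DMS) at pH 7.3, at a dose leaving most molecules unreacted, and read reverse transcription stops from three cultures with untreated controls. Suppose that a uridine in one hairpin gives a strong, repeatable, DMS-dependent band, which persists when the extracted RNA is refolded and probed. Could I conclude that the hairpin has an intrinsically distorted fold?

People will ask whether overmodification has unravelled the RNA, but our dose is too light for that to be a good explanation. What bothers me more is that I'd be explaining odd reactivity by shape without having established what is reacting. A residue altered after synthesis can keep its letter in the sequence and still behave differently towards a probe. Refolding doesn't undo a covalent change, so persistence fits either account.

My uridine might be pseudouridine, which sequences as U and apparently reacts more readily with DMS. In that case I'd be claiming a distortion for which I had no evidence. Results from other labs are mixed, so I can't simply relabel the band either.

I'll leave it in the profile as a possible pseudouridine and check with the carbodiimide CMCT. That takes about 30 micrograms of RNA that has never seen DMS, in 0.17 M CMCT and denaturing buffer near pH 9, for 10 minutes at 37 °C. After precipitation, four hours in pH 10.4 carbonate at 37 °C should leave adducts only on pseudouridine. A stop absent from the no-CMCT lane would make modification probable. I'll also probe an unmodified transcript beside identically refolded cellular RNA, where a band confined to the cellular sample would support modification. I'll argue for an unusual environment only if these checks point that way.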